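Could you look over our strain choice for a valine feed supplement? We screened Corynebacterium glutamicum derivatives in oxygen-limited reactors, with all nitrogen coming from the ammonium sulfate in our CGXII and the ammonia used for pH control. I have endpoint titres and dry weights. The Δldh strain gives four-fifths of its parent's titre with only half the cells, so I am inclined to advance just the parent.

Advance both. Dividing titre by dry biomass puts the mutant ahead, and its growth may be recoverable. Making less acid earns it less ammonia, and your recipe lacks urea, a source of nitrogen and CO2.

Grow replicates of each strain with and without 5 g/L filter-sterilised urea at matched oxygen supply, with acid available to correct rising pH. This rescue is not established for valine, so confirm that biomass catches up and the product advantage remains. Then choose on fed-batch titre, yield and volumetric productivity, giving both strains the supplemented medium.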